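Picture a vesicle containing three bacterial export proteins, TatA, TatB and TatC, with an enzyme to power them. It looks complete, yet it transports practically nothing. You have left out MPIase, a membrane glycolipid that probably brings cargo to the machinery. Fuse that in, and transport appears.

Now picture a plate coated with a sugar. An antibody confirms that the sugar is there, but your protein ignores it. Offer it on a different carrier molecule and the protein may bind, possibly because it can now reach it. In both examples, having the principal players present isn't enough, because their setting affects whether they engage.

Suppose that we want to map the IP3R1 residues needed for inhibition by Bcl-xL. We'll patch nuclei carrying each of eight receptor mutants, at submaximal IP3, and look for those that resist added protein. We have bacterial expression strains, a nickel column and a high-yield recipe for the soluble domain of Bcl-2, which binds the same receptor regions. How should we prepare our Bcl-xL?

Borrow that recipe and you keep the binding domain but change how it meets its target, which can silence a real interaction. Bcl-xL's membrane anchor is our counterpart to the glycolipid or the right carrier, although exactly how it helps is unknown. Without it, every receptor would look resistant, including wild type, and we'd have no map.

Purified Bcl-2 can inhibit without its anchor, but Bcl-xL needs its own. And unlike the glycolipid, this helper belongs to the protein chain, so build it in: express all 233 residues. Check the intact mass, because E. coli can clip the end. Since even inactive truncations fold beautifully, test function on liposomes, where about 20 nM should halve Bax-driven dye release. Then establish inhibition of the wild-type receptor at 0.1–1 µM before you patch any mutants.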